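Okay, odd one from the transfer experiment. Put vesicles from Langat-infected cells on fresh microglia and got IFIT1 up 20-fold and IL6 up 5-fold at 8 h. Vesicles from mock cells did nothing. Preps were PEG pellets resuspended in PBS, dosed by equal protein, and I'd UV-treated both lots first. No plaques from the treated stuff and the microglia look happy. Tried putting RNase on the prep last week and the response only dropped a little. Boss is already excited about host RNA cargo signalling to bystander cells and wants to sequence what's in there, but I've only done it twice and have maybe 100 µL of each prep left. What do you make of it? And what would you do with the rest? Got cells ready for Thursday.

I'd suspect viral material or interferon before host RNA. PEG pellets virions and soluble proteins, UV leaves viral RNA detectable by cells, and RNase misses anything enclosed.

Hold off sequencing, freeze half in aliquots, and use Thursday for these:

1. Repeat mock and infected preps with and without IFNAR blockade, including an interferon control. Sample at 2 and 8 hours, since blockable IFIT1 at 2 hours favours carried-over interferon.
2. Compare CD63/CD81 bead depletion with isotype beads. Activity that survives confirmed depletion argues against those vesicles.
3. Run Langat RT-qPCR on 5 µL of prep and on the microglia at 2 and 24 hours, as a rise suggests incomplete inactivation.

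Sequence fresh preps if activity follows the vesicles, remembering that they can carry viral RNA too. For those, try RNase A (1 U/mL) in both media at 56°C for 1 hour before PEG, since heat opens flavivirus virions more readily than vesicles. Check by RT-qPCR that Langat RNA clears and host RNA survives. Heat may also damage proteins, so lost activity wouldn't implicate viral RNA.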